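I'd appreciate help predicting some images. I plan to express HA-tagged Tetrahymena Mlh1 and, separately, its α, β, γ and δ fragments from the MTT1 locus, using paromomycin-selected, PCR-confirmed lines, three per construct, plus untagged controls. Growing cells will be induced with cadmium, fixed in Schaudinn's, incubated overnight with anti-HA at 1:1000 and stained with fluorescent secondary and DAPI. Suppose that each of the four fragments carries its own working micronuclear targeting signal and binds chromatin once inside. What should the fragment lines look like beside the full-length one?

On your assumption, all four fragment lines should look much like the full-length line. DAPI will show the large macronucleus and the small micronucleus beside it, and the HA signal should coincide with the micronucleus, leaving the macronucleus essentially dark. Because the fragments bind chromatin, their staining should follow the micronuclear DNA, including as it elongates in dividing cells. Untagged cells should show only background. Full-length Mlh1 is normally cleaved, so in that line you will largely be seeing whichever processed pieces retain the tag.

Could a fragment be so scarce that its micronucleus looks empty despite successful import? Fragments can differ in stability, but one would have to fall below detection altogether, and your design makes that unlikely. Every construct uses the same strong, cadmium-inducible promoter at the same locus, and three lines apiece guard against an unusually weak transformant. Import and chromatin binding also concentrate the protein in a very small volume, so even a modest amount should give a distinct spot with anti-HA. Differences in abundance are much more likely to change its brightness than to erase it.

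So the simple prediction holds. Expect an HA-positive micronucleus and an HA-negative macronucleus in the α, β, γ and δ lines, just as with full-length Mlh1. Intensity may vary between constructs and cells, perhaps with some cytoplasmic haze after strong induction, but the location should be the same in all five.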